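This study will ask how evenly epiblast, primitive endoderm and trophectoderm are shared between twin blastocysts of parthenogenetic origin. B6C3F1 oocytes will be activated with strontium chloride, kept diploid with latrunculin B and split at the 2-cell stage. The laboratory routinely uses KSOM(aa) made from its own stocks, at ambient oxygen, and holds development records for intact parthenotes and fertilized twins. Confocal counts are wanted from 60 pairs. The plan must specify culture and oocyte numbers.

The usual approach would retain the routine medium and take the yield from existing records, which would grossly overestimate the number of pairs. Split parthenotes form blastocysts erratically in home-made KSOM(aa), although both recorded groups develop well in it. Whether the formulation or a marginal preparation is responsible is unknown. The study will proceed as follows.

1. The starting medium will be SAGE 1-Step, one of several commercial single-step human IVF media that support split parthenotes. None is established as best.

2. Before numbers are fixed, pairs from one activation batch will be divided between SAGE 1-Step and the routine medium. Sisters will receive the same medium, and intact parthenotes will be grown in each.

3. Embryos will be split within 5 hours of first cleavage, a window borrowed from fertilized embryos. Each zona-free blastomere will be cultured in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

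4. Pairs will be scored as giving two, one or no blastocysts. Early survival will not count as success, because both cells survive nearly every split.

5. If only split parthenotes fail in both media, splitting and single-blastomere culture will be examined first. If intact controls also fail, oocytes, activation and incubation will be examined.

6. Imbalance between sisters will not be used to judge the media. Fertilized twins differ about twofold in epiblast cells, with nearly equal trophectoderm, even in commercial media. Parthenogenetic twins look similar, on much less evidence.

7. The routine medium will be retained only if split parthenotes do equally well in it. Otherwise the study will use SAGE 1-Step.

8. The oocyte budget will be 60/(a × s × p × i). Here a is the fraction of oocytes that activate and cleave, s the fraction split successfully, p the measured fraction of pairs giving two blastocysts in the chosen medium, and i the fraction of those pairs imaged successfully.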